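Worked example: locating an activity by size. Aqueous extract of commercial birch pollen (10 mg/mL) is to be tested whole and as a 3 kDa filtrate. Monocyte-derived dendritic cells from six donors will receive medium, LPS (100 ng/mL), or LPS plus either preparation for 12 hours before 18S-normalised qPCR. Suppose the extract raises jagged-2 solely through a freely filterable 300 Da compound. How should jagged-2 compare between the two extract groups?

I start with the dose each culture receives. A freely filterable 300 Da compound crosses the membrane with the water, so its concentration in the filtrate should be essentially that of the starting extract. Collecting only part of the volume reduces the total recovered but leaves the concentration unchanged. Appreciable binding to protein or membrane would alter that, but being freely filterable excludes it.

Could storage of commercial pollen mislead me? Oxidation or hydrolysis might create or destroy active compounds, so the extract could differ from one made with fresh pollen. However, both preparations come from the same extract and share that history. Even if the compound arose entirely during storage, both groups would receive it equally. That could limit what I say about fresh pollen, but it cancels in this comparison.

What might not cancel is the large material present only in the whole extract. Proteins and other macromolecules are excluded as causes of the rise by the premise, but could they affect the reference? Pollen ribosomal RNA would be held back by the filter, and some 18S assays recognise plant sequences, so carryover could make jagged-2 look lower with whole extract. To produce a twofold gap, though, it would have to match the cells' own 18S. Free RNA exposed to nucleases for 12 hours, then mostly removed with the medium, is unlikely to approach that. A comparable change in the cells' own large, stable ribosomal pool is also unlikely in that time.

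With equal volumes added, I expect jagged-2 to be about the same in the whole-extract and filtrate groups, with both raised above LPS alone to a similar degree. Their ratio should be close to 1, placing the activity in the fraction below 3 kDa.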